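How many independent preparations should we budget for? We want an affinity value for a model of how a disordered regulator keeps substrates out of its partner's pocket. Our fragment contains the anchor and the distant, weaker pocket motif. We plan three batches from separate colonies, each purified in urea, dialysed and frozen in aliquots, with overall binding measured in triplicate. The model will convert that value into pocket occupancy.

Every batch will undergo the same unfolding, so replication can't reveal any bias it introduces. Material that has lost its natural organisation can underperform very reproducibly. Beads carrying a malaria coat protein need far more antibody to be engulfed than live parasites do, possibly because the real coat displays the protein better.

Your fragment's organisation is probably local structure that lets both motifs bind simultaneously. If it is lost, you will underestimate the natural affinity, while the surviving anchor makes your sample's pocket occupancy look better than it is. Three batches could agree closely on a misleading value.

Keep three as a starting budget, but make them native, with cold lysis and no urea, guanidine or heat. Lack of a predicted domain doesn't mean that dialysis will restore function, though the evidence comes from a single protein pair. For each batch, measure competition against a pocket-specific probe, and give the model that competition constant. If urea is unavoidable, budget for a small native reference batch and validate against it in the competition assay.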